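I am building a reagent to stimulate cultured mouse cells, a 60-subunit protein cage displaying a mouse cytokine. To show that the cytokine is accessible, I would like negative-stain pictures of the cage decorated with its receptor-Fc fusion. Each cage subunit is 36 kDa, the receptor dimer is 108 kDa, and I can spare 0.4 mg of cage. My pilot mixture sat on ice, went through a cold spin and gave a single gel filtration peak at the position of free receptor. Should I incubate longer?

A trace like yours arises either when nothing binds or when the complex is removed before injection. Failed binding should leave a peak of bare cages. Yours are missing too, so they probably went to the bottom of the tube, and a longer incubation would not help.

A pellet need not mean permanent crosslinking. Human BAFF 60-mer with the Fc fusion atacicept precipitates almost entirely on ice, yet dissolves into intact, coated particles at room temperature. The evidence is limited and the mechanism unknown, so your pair needs its own test.

1. Put both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl, provided they tolerate it.
2. Mix 2.5 receptor dimers per cage subunit. You need 0.4 mg × 2.5 × (108/36), or 3 mg of receptor. Aim for roughly 3 mg/ml cage.
3. Chill a few microliters until cloudy, then warm them to room temperature. This is the deciding step. If they clear, continue. Only if they stay cloudy should you try dilution, more receptor or a monovalent binder.
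4. Leave the batch on ice for an hour, spin briefly at 4°C and keep the pellet. Much of the free receptor stays in the supernatant, which you should check for cage protein before discarding.
5. Dissolve the pellet in the same buffer at room temperature, and do any clarifying spin without refrigeration.
6. Run a 24 ml Superdex 200 Increase at 0.6 ml/min, with column, buffer and collector all at room temperature. Take the peak ahead of free receptor and keep it off ice.
7. Confirm both proteins by SDS-PAGE, dilute to about 20 µg/ml and stain with 2% uranyl formate.
8. Image bare cages alongside. Single complexes and clumps both elute near the void, so look for separate particles that are wider than the controls.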